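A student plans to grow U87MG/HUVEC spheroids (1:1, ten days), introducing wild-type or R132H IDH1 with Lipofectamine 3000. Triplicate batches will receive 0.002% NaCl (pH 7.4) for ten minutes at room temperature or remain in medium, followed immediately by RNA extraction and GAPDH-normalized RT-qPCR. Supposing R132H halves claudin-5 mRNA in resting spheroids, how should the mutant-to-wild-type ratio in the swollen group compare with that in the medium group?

Ten minutes gives the transcript pool very little time to change. At about 0.3 mM NaCl, this solution is practically water, so the outer cells will swell quickly. However, mRNA abundance generally shifts over tens of minutes to hours, and room temperature slows both synthesis and decay. With immediate extraction, you will mostly recover the RNA that was already there.

Cell death deserves a thought, because some surface cells may rupture and leak RNA. Cells that are merely doomed will still contribute theirs, and uniform loss cancels on normalization to GAPDH. Preferential loss of HUVECs could lower normalized claudin-5, since they supply most of it while both cell types supply GAPDH, but that also cancels in the ratio if both genotypes suffer alike. Erasing the difference would require wild-type spheroids to lose about half their normalized signal while mutants lost none. Nothing here suggests such selective damage.

Lipofectamine toxicity is likewise shared by both constructs. Any construct-specific effect on survival is already part of the resting difference and would carry into both treatment groups.

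I would expect the mutant-to-wild-type ratio to stay near 0.5 in the swollen group, essentially the same as in medium, or about one cycle in ΔΔCt. That would reflect the pre-existing difference and say little about the response to swelling. To examine that response, the student should use a milder hypotonic challenge and allow a few hours at 37 °C before extraction.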